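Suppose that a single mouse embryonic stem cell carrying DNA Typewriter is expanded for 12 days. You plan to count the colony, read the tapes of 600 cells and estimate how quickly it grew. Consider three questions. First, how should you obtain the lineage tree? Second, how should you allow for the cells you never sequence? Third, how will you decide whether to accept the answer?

1. Growth estimates depend on branching times, so infer these together with topology in SciPhy, fixing the origin at 12 days. If that is unaffordable, stretch a UPGMA tree linearly to 12 days. Re-dating a frozen UPGMA topology with SciPhy more than doubles inferred growth in HEK293T recordings.

2. Estimate the sampling fraction, because fixing its counted value lowers constant-rate HEK293T estimates.

3. Neither effect is established in stem cells, so start here and check. With r as birth minus death rate, accept the fit if exp(12r) approximates your count and ln(2)/r is a realistic doubling time.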